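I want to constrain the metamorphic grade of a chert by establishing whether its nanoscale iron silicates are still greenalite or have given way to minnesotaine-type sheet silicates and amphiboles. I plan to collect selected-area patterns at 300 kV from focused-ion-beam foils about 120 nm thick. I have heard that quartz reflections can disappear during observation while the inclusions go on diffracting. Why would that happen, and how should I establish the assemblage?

An electron beam can make quartz amorphous, leaving diffuse scattering in place of spots. Greenalite and siderite are reported to keep diffracting after the quartz interference ends, in one chert at any rate. They may simply tolerate more dose, but that has not been demonstrated. Any single clean pattern might also come from a grain with no quartz over or under it.

Your grade depends on correct mineral names. An initial pattern can contain quartz reflections and double-diffraction spots, and assigning these to the inclusion could suggest a silicate that is not there.

1. Record quartz textures and orientations first, because the damage is permanent. Measure any iron valence beforehand or on fresh grains.
2. Choose a spare enclosed grain whose low-dose pattern shows quartz and known mineral spacings. For greenalite, require both the 7.2 Å basal spacing and the roughly 23 Å superlattice.
3. Take timed patterns at fixed tilt and flux, repeating at gradually higher flux if quartz persists. Follow only the silicate's own reflections, since double-diffraction spots disappear with the quartz spots.
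4. If those reflections remain when quartz becomes a halo, take that dose as your guide. Watch the superlattice particularly, as its survival is not assured and beam damage could be misread as metamorphic change.
5. Abandon exposure if reflections fade despite slight retilting, spacings shift, new ones appear, or quartz never clears. Test every other silicate separately.
6. For minerals that pass, expose until the quartz spots fade and index the pattern recorded afterwards. For the rest, use low-dose nanobeam diffraction on grains spanning the foil.
7. Confirm greenalite with both spacings in suitably oriented grains, plus energy-dispersive X-ray spectra from grains spanning a foil about 70 nm thick.

Add that thinner foil to your preparation, and base the grade on the grains identified through these steps.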